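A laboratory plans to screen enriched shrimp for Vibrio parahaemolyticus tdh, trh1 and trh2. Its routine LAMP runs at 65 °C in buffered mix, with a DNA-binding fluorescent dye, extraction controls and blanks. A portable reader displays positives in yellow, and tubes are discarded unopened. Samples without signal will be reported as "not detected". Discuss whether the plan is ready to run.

Model answer. The usual worry with LAMP is carryover of product, but these tubes are never opened after amplification.

A subtler issue is that absence is inferred from a dye. If a signal requires an additional process, real activity can go unrecorded. Thus a working enzyme that activates amino acids can fail an isotope exchange assay, probably because the assay also requires the reverse reaction. In LAMP read by a pH indicator, the addition is acidification. One primer set may amplify in food extract without changing colour, despite performing well on purified DNA, so each target needs validation in spiked food.

That failure requires a signal that depends on pH. Here the dye binds the product itself, and yellow is merely the reader's display. The laboratory should proceed with its normal controls and report negatives as planned, with no second readout for hidden product.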